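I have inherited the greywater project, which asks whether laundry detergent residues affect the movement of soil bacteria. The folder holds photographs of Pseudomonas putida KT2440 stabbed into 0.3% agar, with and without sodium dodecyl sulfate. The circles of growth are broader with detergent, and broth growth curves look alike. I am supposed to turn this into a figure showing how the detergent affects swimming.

A circle's width depends on the gel as well as the cells. Bile salts can soften this agar at just 0.1%, which should ease spreading. That doesn't prove my detergent does the same, but it merits a check.

I'll rest identical small beads on sterile plates of both media at assay temperature and compare sinking over a fixed time. If firmness is unchanged, the recipe can stay. If the detergent gel is weaker, I'll try it at 3.0, 3.5, 4.0 and 4.5 g agar per litre and choose the closest match to the control by bead depth, never by colony width. Pores may still differ, so I'll run neighbouring concentrations in both media.

I can also grow cells with and without detergent, wash them gently, and take early readings on identical plain plates. That removes any gel difference, though recovery after washing could conceal a response.

My strongest evidence will be speed and motile fraction filmed in broth with and without detergent. For now, the caption will say "increased spreading, cause unresolved."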